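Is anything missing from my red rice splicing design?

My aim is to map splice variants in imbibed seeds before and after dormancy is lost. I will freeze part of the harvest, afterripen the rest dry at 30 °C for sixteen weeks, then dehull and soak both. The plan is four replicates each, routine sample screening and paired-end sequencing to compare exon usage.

Your screening could throw out all four afterripened replicates. There is a strongly dormant red rice in which such seeds germinate fully yet give RNA Integrity Numbers (RINs) of 6–7, against 8–9 for the frozen lot. Don't rely on a longer soak, since the gap is also there after eight days at 10 °C.

Get your provider's agreement to run samples near 6, then test both lots together. If you see a gap, put spare powder from each through a different extraction suited to starchy grain. With no gap, keep your normal threshold. Do the same if the new extraction cures it, and use that extraction throughout. If the gap survives, make all eight libraries the same way and disclose that RIN is confounded with dormancy status.

For splicing, coverage matters especially. Broken RNA can lose its 5′ portions during poly(A) selection, which can imitate altered exon usage. Sequence both groups, and shortlist events backed by junction reads in regions well covered in both.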